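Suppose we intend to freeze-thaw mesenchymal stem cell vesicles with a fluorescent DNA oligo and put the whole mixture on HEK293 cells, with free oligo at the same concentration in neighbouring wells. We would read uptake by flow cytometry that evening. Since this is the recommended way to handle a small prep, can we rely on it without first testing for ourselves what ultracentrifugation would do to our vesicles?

Yes, as follows from where the fluorescence comes from. Write the signal of cells given the mixture as M = A + F + G, where A is autofluorescence, F is the signal from that dose of oligo alone, and G is the net change from including vesicles. The neighbouring wells give C = A + F. Hence G = M − C, provided that final oligo concentration, cell number and incubation time match.

A cleanup spin would add an unknown, namely the fraction of vesicle-associated oligo that survives. For small HepG2 preps, bead signal after ultracentrifugation is close to zero. Stem cell vesicles need not behave alike, but your design omits the spin, so that fraction never enters the calculation.

The derivation does not guarantee a large G. Expect a small gain, chiefly with 50 µg of vesicles rather than 15 µg, so the free-oligo wells belong in every run. Go ahead with 1 nmol of oligo per 250 µL in both arms, wash and fix at 4 or 8 hours, and report M − C.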